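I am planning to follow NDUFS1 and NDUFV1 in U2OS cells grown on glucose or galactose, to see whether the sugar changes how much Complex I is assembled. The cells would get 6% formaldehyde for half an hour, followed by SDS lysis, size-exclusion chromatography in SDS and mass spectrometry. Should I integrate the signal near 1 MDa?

No. After this treatment, most Complex I proteins from U2OS cells elute late, as monomers, even though many other complexes hold together. Signal near 1 MDa would therefore be a poor measure of assembly, and late peaks would not demonstrate free subunits in the cell. Assembled mass predicts elution only for a complex shown to survive fixation and SDS.

Leave both cultures unfixed, solubilize them with a mild detergent such as digitonin, and separate them natively, keeping mild detergent in the buffer. Compare the high-mass peaks where NDUFS1 and NDUFV1 coelute.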